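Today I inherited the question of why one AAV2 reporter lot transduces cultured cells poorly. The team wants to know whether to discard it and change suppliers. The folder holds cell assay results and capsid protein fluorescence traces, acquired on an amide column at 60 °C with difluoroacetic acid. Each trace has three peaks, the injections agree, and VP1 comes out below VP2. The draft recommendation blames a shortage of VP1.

Before blaming the supplier, I need to know whether that shortage exists. On a hot amide-HILIC column, VP1 runs into VP2 and loses area to it, enough to roughly halve VP1:VP2 and flip their ranking. Matching injections would simply repeat that mistake, even with three peaks showing.

I will rerun this lot beside a well-performing one at 25 °C, using a shallow gradient, because cooling separates the pair better. If VP1 rises and VP2 falls while their sum holds, overlap distorted the original figures. My purchasing advice waits for those runs.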